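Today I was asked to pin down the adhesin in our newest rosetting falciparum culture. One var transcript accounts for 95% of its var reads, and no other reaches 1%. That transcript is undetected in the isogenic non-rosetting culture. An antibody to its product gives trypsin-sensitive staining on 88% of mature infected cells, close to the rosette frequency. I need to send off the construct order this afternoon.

I will order this variant's NTS-DBLα and confirm its function, testing binding to uninfected erythrocytes and rosette disruption by IgG against it, with the usual controls.

Exclusivity and broad staining can mislead when several transcripts are abundant and enriched, because a passenger may share the cell surface with the adhesin. I would then test them all together. Here one transcript supplies 95% of reads and there is no abundant rival, so the ordinary reading holds. One candidate is enough, and I will assign it if binding and disruption agree with the staining.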